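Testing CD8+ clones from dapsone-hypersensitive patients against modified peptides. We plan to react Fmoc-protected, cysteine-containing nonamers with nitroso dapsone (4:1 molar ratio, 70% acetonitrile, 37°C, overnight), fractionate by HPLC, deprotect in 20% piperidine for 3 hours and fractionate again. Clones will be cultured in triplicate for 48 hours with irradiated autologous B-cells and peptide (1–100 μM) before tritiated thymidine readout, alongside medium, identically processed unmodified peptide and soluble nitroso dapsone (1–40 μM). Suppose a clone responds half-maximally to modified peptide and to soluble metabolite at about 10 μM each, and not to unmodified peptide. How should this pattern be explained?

The clone is best explained as recognising a dapsone-modified peptide presented by HLA class I. The synthetic peptide supplies that determinant ready-made, while soluble nitroso dapsone generates a cross-reactive one by modifying cysteines in the culture's own proteins or peptides. The lack of response to identically processed unmodified peptide shows that the modification is required and argues against stimulation by processing reagents.

Could free compound in the peptide preparation be responsible? The unmodified control cannot answer that, but the dose responses largely do. For 10 μM peptide to work through contaminating nitroso dapsone, it would have to deliver about 10 μM of it, roughly one free molecule per peptide. That is implausible after two HPLC fractionations and three hours in piperidine. Even 1% carry-over would supply only 0.1 μM, a hundredth of the half-maximal concentration.

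Breakdown in culture faces the same arithmetic, because nearly every adduct would have to release its drug. Hydrolysis of a sulfinamide adduct would also yield parent dapsone, so the clone would need to be highly sensitive to that as well. Partial release at 10 μM peptide would give low micromolar dapsone at most, an unlikely source of such a response.

We would record this clone as specific for the modified peptide and cross-reactive with the soluble metabolite, with similar nominal potency for each.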